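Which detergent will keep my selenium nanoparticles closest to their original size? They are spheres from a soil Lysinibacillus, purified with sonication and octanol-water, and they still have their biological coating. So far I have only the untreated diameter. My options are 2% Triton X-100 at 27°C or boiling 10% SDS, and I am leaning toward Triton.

People usually pick the milder detergent, but mildness does not predict clumping. Triton strips less of the lipid-rich coating yet can aggregate particles more. SDS is no guarantee: diameter may stay put or grow with coating loss, even within one strain, for unknown reasons.

Labs disagree, so test both beside an identically washed, untreated control. Measure diameter, polydispersity and zeta potential in water, confirming clusters by electron microscopy. Separately assay particle-bound lipid, protein and carbohydrate per milligram of dry particles, because unchanged size does not mean an intact coating.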